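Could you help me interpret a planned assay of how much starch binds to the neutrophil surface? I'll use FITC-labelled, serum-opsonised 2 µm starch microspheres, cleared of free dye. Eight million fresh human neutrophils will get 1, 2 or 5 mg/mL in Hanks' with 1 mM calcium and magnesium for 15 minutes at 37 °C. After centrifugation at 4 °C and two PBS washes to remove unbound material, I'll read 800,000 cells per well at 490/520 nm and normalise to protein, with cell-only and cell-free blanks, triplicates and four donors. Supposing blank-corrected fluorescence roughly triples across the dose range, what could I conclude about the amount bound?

I first ask what separates my samples from the blanks besides surface-bound starch. The samples contain live phagocytes with opsonised 2 µm particles, at 37 °C with calcium and magnesium. These are excellent conditions for phagocytosis, which takes only minutes, so by 15 minutes I'd expect much, probably most, of the cell-associated starch to be inside. Washing won't remove it, and neither blank nor protein normalisation corrects for it.

Would that error cancel between doses? Only if the internalised fraction and brightness per particle stayed constant. Uptake can saturate, and phagosomal pH and oxidants alter fluorescein emission, so I can't assume either.

I also wonder about free microspheres pelleting with the cells. They could add a dose-dependent signal, and a cell-free blank may lose its loose pellet differently during washing. A look under the microscope would show how much remains.

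I could conclude that cell-associated fluorescence roughly triples, probably largely through ingestion, but not that surface binding triples. To measure binding, I'd incubate at 4 °C or block engulfment with cytochalasin D, then use flow cytometry to exclude free particles. For the warm incubation, I'd read before and after trypan blue, confirming that it fully quenches free microspheres, and take the quenchable signal as external starch.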